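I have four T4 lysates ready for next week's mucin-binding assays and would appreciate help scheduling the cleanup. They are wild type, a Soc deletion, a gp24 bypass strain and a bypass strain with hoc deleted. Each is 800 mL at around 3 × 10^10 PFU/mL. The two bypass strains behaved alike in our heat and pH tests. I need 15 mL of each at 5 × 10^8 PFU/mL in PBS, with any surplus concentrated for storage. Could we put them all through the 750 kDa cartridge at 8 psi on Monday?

Take the bypass strain without Hoc off Monday's cartridge schedule. T4 missing both gp24 and Hoc can lose infectivity in hollow fibers even at pressures as low as yours. Your heat and pH tests cannot rule this out, because Hoc contributes little to either kind of tolerance. It may brace the head against flow, although that is unproven and another capsid change could contribute.

First, exchange this strain on a gravity Sepharose 4B column equilibrated in PBS. Collect and titer the void-volume peak, using several runs if necessary. You start sixtyfold above your target, which leaves ample room for dilution. Keep the surplus as lysate. If you later need a stronger stock, grow a richer lysate or try precipitation or gentle centrifugal concentration on an aliquot, since neither treatment is known to be safe for it.

Second, use Monday to pilot any mutant you still want to pump, alongside wild type, while saving most of each lysate. Match the full run's pressure, flow and number of pump passes. Leave an unpumped portion in PBS for equally long.

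Third, measure volumes and plate replicates of the feed, exchanged sample, concentrate and permeate that same day. At each stage, recovery equals (titer out × volume out)/(titer in × volume in). Titer alone can mislead you: if it doubles while the volume falls tenfold, you have kept only a fifth.

Fourth, trace whatever is missing. Phage in the permeate leaked through, and phage in a rinse was held up in the circuit. A drop in the unpumped portion points to buffer or temperature. Further loss confined to the mutant suggests mechanical damage.

Finally, commit a full lysate only after repeated pilots return enough infectious phage. There is too little evidence to predict your losses beforehand. Keep both bypass strains cool and near neutral pH, and retiter everything before the binding assays.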